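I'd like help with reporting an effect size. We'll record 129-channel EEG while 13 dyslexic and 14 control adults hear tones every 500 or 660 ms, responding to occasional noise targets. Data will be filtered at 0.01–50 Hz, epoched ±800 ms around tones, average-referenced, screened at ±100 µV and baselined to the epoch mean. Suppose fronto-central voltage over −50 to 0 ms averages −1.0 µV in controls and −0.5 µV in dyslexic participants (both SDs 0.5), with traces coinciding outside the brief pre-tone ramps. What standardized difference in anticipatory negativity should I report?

Baselining to the epoch mean subtracts one constant from each channel in each epoch, shifting the trace without changing its shape. Because that constant includes the responses to the tones, a group difference in those responses could leak into the pre-tone window. But you would then see the groups differ after the tones, with an opposite offset through the rest of the epoch. Your traces coincide outside the ramps, so that isn't happening. The ramps themselves contribute little to the mean because they are brief, and that contribution would slightly shrink the difference.

You can therefore use the values as they stand. The difference is 0.5 µV and the pooled SD is 0.5 µV, giving Cohen's d = 1.0. The small-sample correction for 25 degrees of freedom gives Hedges' g = 0.97.

I would write: "Fronto-central anticipatory negativity (−50 to 0 ms) was smaller in dyslexic adults (−0.5 µV, SD 0.5, n = 13) than in controls (−1.0 µV, SD 0.5, n = 14), d = 1.0, approximate 95% CI 0.2 to 1.8."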